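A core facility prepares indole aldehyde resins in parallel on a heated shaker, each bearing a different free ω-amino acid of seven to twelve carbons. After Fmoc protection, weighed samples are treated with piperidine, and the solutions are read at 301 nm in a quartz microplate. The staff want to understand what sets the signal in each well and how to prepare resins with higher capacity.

Each anchored amine ideally releases one Fmoc group. For a well with path length l in cm, Beer's law therefore gives:

Loading (mmol/g) = A × total volume (mL) × dilution / (7.8 × l × resin mass in mg).

Anchored amine comes from reducing an imine, which forms reversibly with release of water. At equilibrium, imine/aldehyde = K × [free amine]/[water].

Raising the numerator requires dissolved amine. Per 150 mg of resin, dissolve 20 equivalents in 7.5 mL of acetic acid and combine with 5 mL of anhydrous methanol. At this excess, attachment proceeds despite protonation.

Lowering the denominator requires a dehydrating agent. Include 5 g of 3 Å molecular sieves and shake at 37 °C for 18 hours. Decant from the sieves, then fix the linkage with 30 equivalents of methanolic NaBH3CN for 18 hours at room temperature. Vent hydrogen and possible HCN in a hood, and collect cyanide waste. Wash out dust, which inflates the mass term.

Trimethyl orthoformate should serve equally by this argument, yet gives roughly a third of the loading, possibly by consuming amine or aldehyde. That fraction is empirical and thinly supported, so verify it with paired vessels.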